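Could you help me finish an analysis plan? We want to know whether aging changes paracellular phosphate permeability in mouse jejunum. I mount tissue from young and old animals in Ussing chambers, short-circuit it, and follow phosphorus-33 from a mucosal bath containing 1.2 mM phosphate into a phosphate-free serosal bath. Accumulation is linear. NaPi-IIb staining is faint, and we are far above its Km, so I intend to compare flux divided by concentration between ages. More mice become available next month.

The most important addition is a serosal-to-mucosal measurement at each age. Exceeding Km only puts a ceiling on carrier flux, and diffusion may fall below that ceiling even when staining is faint. Active transport also persists under a clamp and gives linear accumulation, so your apparent age effect could come from either route.

1. Mount adjacent pieces from each mouse at zero voltage. Measure absorptive flux, Jab, as before. For Jba, put both tracer and 1.2 mM phosphate on the serosal side, leaving the mucosal bath phosphate-free.

2. Compare the directions. Agreement supports passive movement. If Jab is larger, take Jab − Jba as active flux and compare ages using P ≈ Jba/C. Your planned calculation would inflate P by Jab/Jba. Label existing unpaired results as apparent total permeability.

3. Examine the active route near 0.1 mM and the passive route near 70 mM. Ringer at pH 6 suits both and limits calcium phosphate precipitation, but repeat the directional comparison if you change pH.

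4. Adjust the high concentration using Jab = Vmax·C/(Km + C) + P·C. Since Km is about 50 µM, your active flux approximates Vmax. The routes contribute equally near Vmax/P, and you need about nine times that concentration to bring the active share under 10%. Confirm there that the confidence interval on Jab/Jba sits tightly around one.

5. Cross-check with dilution potentials. Perfuse low-NaCl and then high-phosphate solution on each side in turn. Correct for liquid junction potentials, obtain permeability ratios from the Goldman–Hodgkin–Katz equation, and convert them to absolute values using resistance. As an active transport control, ileum should exceed jejunum at 0.1 mM.

Evidence for these concentrations is limited, so verify symmetry at both ages. Secretion or crushed edges can inflate Jba. Also, 70 mM exceeds normal luminal levels and can introduce osmotic and electrical gradients, so it cannot give the passive share in living mice.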